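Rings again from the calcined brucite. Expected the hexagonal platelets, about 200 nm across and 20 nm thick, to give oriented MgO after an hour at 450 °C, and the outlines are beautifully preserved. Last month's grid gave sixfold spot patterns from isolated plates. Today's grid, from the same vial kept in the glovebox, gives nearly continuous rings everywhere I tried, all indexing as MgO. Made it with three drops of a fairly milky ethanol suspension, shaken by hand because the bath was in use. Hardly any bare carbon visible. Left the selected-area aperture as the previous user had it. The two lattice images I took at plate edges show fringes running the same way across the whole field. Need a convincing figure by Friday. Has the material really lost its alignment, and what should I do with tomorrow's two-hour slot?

Probably not. Your grid is crowded, so the aperture is almost certainly sampling many plates at different rotations, and their spots add up to rings. The uniform fringes suggest individual plates are still aligned.

1. Today, dilute the suspension about 10-fold and 50-fold in dry ethanol, sonicate for two or three minutes, and put one drop of each on its own grid. Store them in the glovebox, since MgO rehydrates.
2. Spend the first 20 minutes finding isolated, flat plates with bare carbon around them.
3. Choose an aperture covering about 200 to 300 nm at the specimen, checking it in image mode at eucentric height. The previous user's may have been much larger.
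4. Take an hour to record image and pattern pairs from 10 to 15 plates. Expect the sixfold [111] pattern, with 220 spots at 1.49 Å, possibly slightly arced.
5. Use the remaining time for lattice images and an aperture series on a cluster. Spots filling into rings as the area grows confirms the explanation.

If plates still overlap, use nanobeam diffraction or Fourier transforms of lattice images at protruding edges. Only rings from verified single plates would justify calcining a fresh batch.

For Friday, show one hexagon with the aperture outlined, its indexed pattern and a lattice image, and state how many plates agreed.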